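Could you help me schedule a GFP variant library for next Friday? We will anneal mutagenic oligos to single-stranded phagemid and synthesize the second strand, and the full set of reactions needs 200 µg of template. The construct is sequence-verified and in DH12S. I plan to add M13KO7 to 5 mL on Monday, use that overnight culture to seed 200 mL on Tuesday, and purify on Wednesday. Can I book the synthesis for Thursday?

Thursday works if you change the culture order, because Tuesday's dilution could leave you without template. The cells you initially infect set your yield.

On Monday, grow a helper-free starter. On Tuesday, grow all 200 mL to OD600 0.6, then add about 3 × 10¹¹ pfu. Infecting sooner costs yield, and surplus phage buys nothing. After two hours, add kanamycin to 75 µg/mL and shake overnight undiluted. Experience elsewhere is mixed, so run a small diluted culture alongside. On Wednesday, compare them by gel, purify by anion exchange, and confirm that you have 200 µg.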